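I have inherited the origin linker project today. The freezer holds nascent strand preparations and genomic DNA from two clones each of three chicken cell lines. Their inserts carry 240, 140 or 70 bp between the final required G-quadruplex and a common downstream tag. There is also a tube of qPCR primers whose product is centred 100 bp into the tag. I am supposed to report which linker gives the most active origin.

Normally I would run that one pair on everything, but it would sample 340, 240 and 170 bp from the motif's 3′ end. Long nascent strands still give a peaked signal, so the shortest linker could gain something like twofold from position alone. That estimate is thinly supported, and I cannot use it as a correction.

I need equal distances more than identical primers. Taking 340 bp along the G-rich strand and subtracting each linker length puts my midpoints 100, 200 and 270 bp into the tag. I will order two more insert-specific pairs, allowing about 20 bp of leeway.

Different pairs may amplify differently, so I will calibrate each on the matching line's genomic DNA. I will report enrichment per copy against a strong endogenous origin in the same preparation, with background 5 kb away.

Then I will run all three pairs on all six clones and plot signal against motif distance. Overlapping curves would suggest equal strength, and consistent separation would support a ranking. If a peak shifts or spreads, one amplicon cannot settle it.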